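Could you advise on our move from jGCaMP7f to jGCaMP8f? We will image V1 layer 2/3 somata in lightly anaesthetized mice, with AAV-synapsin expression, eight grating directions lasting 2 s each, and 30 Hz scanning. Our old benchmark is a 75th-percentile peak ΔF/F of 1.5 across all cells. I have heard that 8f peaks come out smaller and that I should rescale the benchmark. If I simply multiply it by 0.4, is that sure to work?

No. Rescaling is the first thing to try, but it is not guaranteed to give the right benchmark for your recordings. The drop itself is established: under your conditions, 8f gives smaller grating peaks than 7f even though its single-spike response is larger. Expect roughly 0.4 times the old value, which makes 0.6 a sensible provisional figure.

Here is how I would proceed.

1. Image healthy 8f controls with your eight directions at 30 Hz.
2. Process them with the baseline, neuropil correction and cell inclusion rules behind your old benchmark.
3. Find each cell's peak ΔF/F at its best direction, then take the 75th percentile over every included cell.
4. Classify responsiveness separately, by one-way ANOVA at P < 0.01 for a fluorescence increase during the grating. On that test, the two indicators yield similar responsive fractions.

You should see a control value in the neighbourhood of 0.6. Retire the 1.5 figure and judge later sessions against what those controls give, keeping the rescaled number only if it agrees with them.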